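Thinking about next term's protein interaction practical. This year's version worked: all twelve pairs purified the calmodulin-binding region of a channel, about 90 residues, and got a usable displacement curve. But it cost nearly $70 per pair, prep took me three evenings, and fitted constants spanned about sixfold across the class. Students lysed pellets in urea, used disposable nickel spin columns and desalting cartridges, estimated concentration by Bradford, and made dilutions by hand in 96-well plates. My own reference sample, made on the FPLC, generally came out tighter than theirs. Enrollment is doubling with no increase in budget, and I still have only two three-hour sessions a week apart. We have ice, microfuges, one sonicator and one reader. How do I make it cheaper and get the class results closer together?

Switch to batch purification with loose nickel resin, and standardize concentrations. Bradford is my main suspect for the spread, since small peptides respond poorly and impurities count as protein. Hand dilutions come next.

In session one, give out pellets from one culture, lyse in urea, and use about 50 µL of reusable resin per pair. Wash into urea-free buffer before eluting. Skip desalting if a mock eluate leaves your assay unchanged.

Between sessions, run all samples on gels against your FPLC reference and quantify the intact band. Overestimated concentration would also explain why theirs looked weaker.

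In session two, supply one calmodulin, probe and calcium master mix, and have students make duplicate dilutions with transfers of at least 20 µL. Have everyone titrate your reference too, which separates pipetting error from preparation quality.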